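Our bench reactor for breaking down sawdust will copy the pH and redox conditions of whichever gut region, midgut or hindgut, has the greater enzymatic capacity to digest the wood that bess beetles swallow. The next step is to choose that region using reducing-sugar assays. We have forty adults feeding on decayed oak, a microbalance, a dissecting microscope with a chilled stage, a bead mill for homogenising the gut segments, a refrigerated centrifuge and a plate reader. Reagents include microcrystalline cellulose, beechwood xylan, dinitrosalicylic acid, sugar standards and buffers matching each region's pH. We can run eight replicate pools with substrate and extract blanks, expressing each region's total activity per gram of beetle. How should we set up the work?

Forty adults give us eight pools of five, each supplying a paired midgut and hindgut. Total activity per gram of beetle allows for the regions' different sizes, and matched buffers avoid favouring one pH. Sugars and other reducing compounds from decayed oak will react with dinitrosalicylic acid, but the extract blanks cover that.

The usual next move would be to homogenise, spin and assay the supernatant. Before doing so, we should ask whether the enzymes in that tube are the ones the wood encounters in a living beetle. A segment contains tissue as well as contents, and midgut food normally travels inside a peritrophic membrane, away from the epithelium. Enzymes held in the wall could score well in our assay without ever touching a wood particle. Their contribution is unknown and need not be equal between regions, so whole segments might pick the wrong winner however we normalise them. Spinning could also discard enzymes bound to the wood itself.

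We will weigh the beetles, open each region in cold matching buffer, and gently rinse out everything inside, including the material within the membrane. Contents and walls will be milled separately and assayed as mixed slurries on cellulose and xylan, with blanks incubated alongside. Linear rates for the contents, totalled over each region per gram of beetle and compared within pools, will decide which region the reactor copies. Wall activity will be reported on its own.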